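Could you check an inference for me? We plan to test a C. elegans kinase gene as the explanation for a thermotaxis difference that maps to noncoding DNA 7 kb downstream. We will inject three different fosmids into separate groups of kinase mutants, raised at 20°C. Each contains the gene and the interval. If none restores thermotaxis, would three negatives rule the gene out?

They would not, because all three tests share a premise: that the site distinguishing two strains shows how much of the locus is needed. Elements common to both strains escape mapping, and may be far apart. One of your clones could lack something upstream and another something downstream, so you could reject the correct gene three times over.

The rescuing region can be much larger than the mapped one, even about two fosmids long. The evidence is from one locus, where the reason is probably distant enhancers or shelter from silencing.

Establish the kinase's role with independent alleles and complementation. Then make your first injection a mixture of overlapping fosmids extending 25–40 kb each way, at about 10 ng/µL each with a marker. Keep the single clones and marker alone for comparison, with at least three lines each. If nothing rescues, go wider or try complex genomic carrier DNA. If only the mixture does, work inward from its ends.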